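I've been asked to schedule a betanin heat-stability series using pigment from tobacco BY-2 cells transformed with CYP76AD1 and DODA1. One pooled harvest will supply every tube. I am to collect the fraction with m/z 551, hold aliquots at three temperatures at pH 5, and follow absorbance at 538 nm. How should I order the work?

Variation between cultures is the obvious worry, but a single pool removes it from the comparison.

What bothers me is that the material gets its name from properties that aren't unique to it. Related forms then slip into the expected category unnoticed. On brain blots, full-length amyloid precursor protein can be counted as secreted because the two run together and bind the same antibody. Here the cells decide where glucose attaches, so I could publish another compound's half-life as betanin's.

In Nicotiana benthamiana this gene pair seems to give mainly gomphrenin I, with the same mass and colour, probably because a host enzyme favours betanidin's position 6 over 5. I can only suspect that in BY-2. So identification goes first: resolve both standards on C18, compare retention times, and spike each separately. If betanin is scarce, I'll allow time to add a 5-O-glucosyltransferase before heating anything.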